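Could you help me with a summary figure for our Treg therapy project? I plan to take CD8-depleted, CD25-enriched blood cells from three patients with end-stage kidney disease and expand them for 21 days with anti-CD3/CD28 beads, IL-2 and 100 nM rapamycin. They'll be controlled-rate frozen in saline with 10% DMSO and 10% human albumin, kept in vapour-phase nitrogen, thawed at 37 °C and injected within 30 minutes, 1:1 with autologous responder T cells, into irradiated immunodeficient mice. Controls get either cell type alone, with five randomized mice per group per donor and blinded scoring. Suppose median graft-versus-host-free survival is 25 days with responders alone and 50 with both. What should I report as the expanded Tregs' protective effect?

Let's follow the cells from the freezer to the mouse, since freezing could kill Tregs or weaken them. With controlled cooling, 10% DMSO and albumin, we'd expect roughly 70–90% viability, with some further death over the next day. Our 1:1 ratio might then be effectively 0.6–0.9 to 1. Up to 30 minutes in DMSO is ordinary handling for a cell therapy, and any temporary sluggishness should last hours to a day or two, whereas the disease develops over weeks. These losses would tend to reduce protection, so they can't explain away a 25-day gain. We are also testing the thawed product itself, so we only need a fresh comparison if we want to make a claim about fresh cells.

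Could contaminating conventional cells, or Tregs that lose their identity, confuse things? CD25 enrichment is imperfect, but three weeks in rapamycin favours Tregs. A substantial effector population would tend to hasten disease, and our Treg-only group checks for that directly. Provided the responder dose is the same in both arms, the comparison measures the net benefit of adding the product.

So we can report that expanded, cryopreserved Tregs given at 1:1 doubled median graft-versus-host-free survival from 25 to 50 days, a gain of 25 days. We should call this delayed disease, since about half the treated mice had still reached the endpoint by day 50. For the figure, we'd show Kaplan–Meier curves for all three groups, with 15 mice each, and a small panel pairing the medians for each of the three donors. Any hazard ratio should come from a donor-stratified analysis of the survival times, and the legend should give post-thaw viability and the injected doses.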